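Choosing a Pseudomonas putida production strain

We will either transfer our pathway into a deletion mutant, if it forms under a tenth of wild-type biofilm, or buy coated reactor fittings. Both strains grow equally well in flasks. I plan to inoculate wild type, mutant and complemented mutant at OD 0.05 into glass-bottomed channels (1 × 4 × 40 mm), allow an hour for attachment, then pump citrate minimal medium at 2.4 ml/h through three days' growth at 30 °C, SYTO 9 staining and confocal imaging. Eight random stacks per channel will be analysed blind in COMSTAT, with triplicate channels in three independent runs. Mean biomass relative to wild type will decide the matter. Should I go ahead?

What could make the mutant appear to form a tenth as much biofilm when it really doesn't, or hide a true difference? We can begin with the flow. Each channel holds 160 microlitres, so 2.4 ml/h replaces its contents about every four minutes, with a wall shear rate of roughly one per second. That keeps nutrients supplied, but does it clear the surface we image? In a watery medium, this shear rate gives a stress of only about one millipascal. The bulk liquid is exchanged quickly while the layer against the glass barely moves. Cells and aggregates that settle there over three days could remain without being attached, and our plan never exposes them to anything stronger.

The consequences differ between strains. A few loose cells hardly change the measurement of a substantial wild-type biofilm. The mutant, however, grows just as well in suspension, so it can keep supplying cells that settle even if it scarcely adheres. SYTO 9 will show them all as biomass. We could therefore see a tenfold defect as a fivefold one in every run, reject a suitable strain and pay for coated fittings. A dead-cell stain alone would not fix this, because loose cells can be alive.

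We should add a faster flush with warm growth medium before staining, identical for all three strains. Using spare wild-type channels, we will choose a rate and duration that remove drifting cells while leaving established biofilm intact. We will then stain with propidium iodide as well as SYTO 9 to check viability, and base the decision on retained biomass.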